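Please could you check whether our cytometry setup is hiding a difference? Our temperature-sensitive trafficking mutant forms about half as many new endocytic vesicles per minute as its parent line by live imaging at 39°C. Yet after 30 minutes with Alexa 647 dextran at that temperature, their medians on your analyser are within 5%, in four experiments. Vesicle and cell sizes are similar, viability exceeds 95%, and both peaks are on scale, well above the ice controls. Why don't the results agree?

Your cytometer is very unlikely to be hiding a twofold difference, and both results can be right. Imaging counts vesicle formation, whereas 30 minutes of dextran measures everything taken in minus everything returned. I would consider three explanations:

1. The mutant also recycles less fluid, so it retains a similar amount despite slower entry. This is my best bet. Fluid can return within minutes, so even a 5 minute pulse may hide the defect. Load both lines for about 2 hours at the permissive temperature, shift to 39°C with dextran still present, wash, and chase for 0, 1, 2, 5, 15 and 30 minutes, looking for slower fractional loss from the mutant.
2. Another route carries the dextran. If your imaging follows a coat marker, it will miss other pathways, which can increase within tens of minutes of a block. Compare short pulses 5 and 30 minutes after the shift, with transferrin to report clathrin uptake.
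3. The flow samples run cooler than the imaged cells, since plates warm slowly in air. Use prewarmed medium and a water bath, and measure the temperature in a spare well.

Start with individually timed 1, 3, 5, 10 and 30 minute pulses at 1 to 2 mg/mL, keeping total time at 39°C constant and matched to your imaging. Stop with ice-cold washes and subtract the ice controls. Curves that separate early and then converge favour recycling, while overlap even at 1 minute, with similar efflux, points to the other two.

To check the analyser too, give one parent sample half the dextran concentration. Its corrected median should roughly halve.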